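How much can a disabled gene still do? Mouse cells immortalised with large T protein are often treated as lacking p53, a regulator of damage responses. Yet severe, sustained DNA damage still switches on its targets, probably because p53 is only restrained.

Similarly, editing the start of a gene can leave some protein, probably made from a later starting point. Its faint staining gets dismissed as background, and the mutant passes for a complete knockout. Both interventions diminish what they are credited with abolishing.

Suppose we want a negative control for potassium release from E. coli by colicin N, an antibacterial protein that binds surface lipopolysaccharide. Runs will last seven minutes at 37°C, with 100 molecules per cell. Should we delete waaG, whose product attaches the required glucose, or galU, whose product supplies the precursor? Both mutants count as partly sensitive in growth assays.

One option merely restricts a supply, and a trickle can suffice when little is needed. Like the restrained p53 or the edited gene, ΔgalU probably retains some function, leaving a few of its million lipopolysaccharides usable. It releases potassium almost normally, making the glucose appear dispensable.

Choose ΔwaaG, which gives no efflux under these conditions, or the still safer transferase mutant ΔwaaF. Supply and transferase deletions are not interchangeable, and growth assays hide the difference. Validate the control with the potassium electrode itself, requiring treated and untreated traces to agree in three independent runs.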